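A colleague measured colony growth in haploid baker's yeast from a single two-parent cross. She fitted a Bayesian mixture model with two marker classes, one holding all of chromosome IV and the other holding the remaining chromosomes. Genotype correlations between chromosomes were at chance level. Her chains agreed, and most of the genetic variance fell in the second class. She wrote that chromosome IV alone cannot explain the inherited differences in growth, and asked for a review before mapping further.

Her conclusion stands, and she can go on to mapping.

Outside signal in a model such as BayesRC needs more care when annotated markers are interspersed with unannotated ones. Small effects are hard to locate, so the model can credit them to substitutes in linkage disequilibrium in the larger class. An annotation containing every causal variant can then look incomplete, and one has to simulate phenotypes on the real genotypes to learn how much signal moves.

Here the class is an entire chromosome, and its genotypes are uncorrelated with those on the others. A causal variant on chromosome IV has many close substitutes, but they all belong to its own class. Choosing the wrong one does not move its variance across the boundary, so no leakage calibration is needed.

She should report each class's variance with its credible interval. She can then locate the other loci by summing inclusion probabilities over windows wide enough to reflect linkage in the cross, since neighbouring markers share signal.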